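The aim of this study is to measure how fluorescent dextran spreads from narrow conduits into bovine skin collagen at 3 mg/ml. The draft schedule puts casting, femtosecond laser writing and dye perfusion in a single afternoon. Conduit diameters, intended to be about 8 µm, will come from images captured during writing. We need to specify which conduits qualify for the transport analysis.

Gel age at writing will be fixed first, with about 24 hours of hydrated storage as the starting value. Freshly gelled collagen can close behind the collapsing laser bubble, so the draft schedule risks assigning diameters to conduits that no longer exist.

A day's ageing is supported only qualitatively, and only for 4 mg/ml rat-tail collagen. Our bovine preparation may differ, so we will write identical lines at one depth in gels aged 1, 8, 24 and 48 hours, using a dose that produces cavitation. Assessment will begin when no gas remains, which may take two hours. A conduit will pass if confocal reflectance shows an open cross-section and roughly 0.5 µm fluorescent beads traverse its full length.

We will report the passing fraction at each age, adopt the earliest age that passes reliably, and recalibrate dose at that age for every working depth. Only passing conduits will enter the transport analysis, using their gas-free diameters. Images captured during writing will not count as evidence of an open lumen.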